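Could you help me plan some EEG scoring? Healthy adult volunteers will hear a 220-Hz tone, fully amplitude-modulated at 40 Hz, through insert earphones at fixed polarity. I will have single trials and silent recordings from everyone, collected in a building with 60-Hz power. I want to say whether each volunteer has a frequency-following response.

Score 260 Hz as well as 220 Hz. Modulation creates sidebands at 180 and 260 Hz, and a healthy listener occasionally passes at the upper one but not the carrier. Carrier-only scoring calls that person a non-responder. The evidence is slim, though it comes from your very tone. Keep the carrier, which is detected more often.

Fix the targets beforehand, dropping 180 Hz because it is a mains harmonic. Average each person's trials in time, take the power spectrum and subtract the resting spectrum. Compare each bin with the mean of the others by permutation, looking for a significant peak within ±2 Hz of either target.

Two targets give noise two chances, so run the whole rule on separate, matched silent epochs and tighten it if it exceeds your intended false-positive rate. Also record with the earphone tube clamped, since a peak that survives cannot be counted as neural.

Count anyone who clears these checks at either frequency, and state which. For the rest, review noise and trial count, then report "not detected" without inferring impairment.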